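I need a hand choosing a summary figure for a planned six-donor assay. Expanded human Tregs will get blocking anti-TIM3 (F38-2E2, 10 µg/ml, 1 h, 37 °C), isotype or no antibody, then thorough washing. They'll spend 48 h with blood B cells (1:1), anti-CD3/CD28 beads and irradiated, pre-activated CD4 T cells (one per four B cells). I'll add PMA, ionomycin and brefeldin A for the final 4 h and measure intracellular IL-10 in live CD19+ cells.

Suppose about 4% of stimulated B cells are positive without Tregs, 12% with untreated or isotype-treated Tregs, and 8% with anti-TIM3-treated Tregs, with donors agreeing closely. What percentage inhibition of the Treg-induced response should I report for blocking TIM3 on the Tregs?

Start with where the antibody goes. Thorough washing removes the free material, leaving mainly what is bound to Tregs. Some could dissociate and reach B cells or the activated CD4 cells, but a rough estimate of 10,000 to 100,000 molecules per Treg, at a million Tregs per ml, gives only 2.5 to 25 ng/ml even if all of it came off. That is hundreds to thousands of times below your blocking dose, and few blood B cells express much TIM3, so a direct effect is unlikely to explain a four-point drop. Newly made TIM3 may escape blockade over 48 hours, which would make your figure conservative.

Then follow the IL-10. Brefeldin A retains it in the producing cell, so IL-10 secreted by Tregs won't be counted in live CD19+ cells, provided ordinary singlet gating excludes conjugates. PMA and ionomycin reveal IL-10 competence equally in every arm, including the 4% that arises without Tregs and must be subtracted.

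Report 50% inhibition of the Treg-induced increase in IL-10-positive B cells, calculated as (12 − 8)/(12 − 4). Work it out per donor against the isotype arm and show the mean and interval beside the raw percentages. The 33% obtained without baseline subtraction describes the fall in total positive frequency.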